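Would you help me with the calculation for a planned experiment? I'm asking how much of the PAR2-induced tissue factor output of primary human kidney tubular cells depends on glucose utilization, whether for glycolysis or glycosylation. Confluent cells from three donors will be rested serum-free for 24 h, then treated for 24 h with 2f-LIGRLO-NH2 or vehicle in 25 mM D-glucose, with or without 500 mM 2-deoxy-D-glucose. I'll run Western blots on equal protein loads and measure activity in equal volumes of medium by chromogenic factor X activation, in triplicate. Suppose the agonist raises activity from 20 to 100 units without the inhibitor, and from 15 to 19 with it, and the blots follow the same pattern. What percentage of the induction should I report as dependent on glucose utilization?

Let's do the arithmetic first. The agonist adds 100 − 20 = 80 units without inhibitor and 19 − 15 = 4 with it, so the induction falls by 1 − 4/80, or 95%. To attribute that to glucose utilization, we need the inhibited cells to be otherwise capable of responding.

Now we look at the dose. Adding 500 mM 2-deoxyglucose adds roughly 500 mOsm/kg to medium that starts near 300, and we hold the cells there for 24 hours. Cultured tubular cells abruptly exposed to about 800 mOsm/kg will shrink, suppress protein synthesis and probably suffer substantial death. That alone could abolish induction. The 20:1 ratio over glucose makes sense for competition, but the absolute concentration is damaging.

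Do our other readings rescue us? Equal protein loading corrects for lost material, but cannot show that surviving cells can make new protein. The baseline of 15 units doesn't establish health either, because injured cells shed tissue factor and expose phosphatidylserine, which increases its activity. Both assays would show this pattern under osmotic injury.

We therefore shouldn't report any percentage as glucose-dependent from this design. The 95% describes only suppression by 500 mM 2-deoxyglucose. Before running it, we should lower glucose to about 5 mM, confirm that induction persists, and titrate roughly 1 to 20 mM inhibitor alongside equimolar mannitol. We should check viability, cell number and general protein synthesis, and use lactate output to confirm inhibition. At a tolerated dose, we can then calculate 100 × (1 − induction with inhibitor/induction with mannitol) for each donor.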